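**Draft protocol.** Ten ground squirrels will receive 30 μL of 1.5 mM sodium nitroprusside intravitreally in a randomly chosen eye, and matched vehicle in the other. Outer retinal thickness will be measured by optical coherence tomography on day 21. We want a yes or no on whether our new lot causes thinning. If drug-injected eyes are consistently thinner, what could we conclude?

**Comments.** The comparator belongs to the dosed animal, and any injury that extends to a comparator gets subtracted from the result. That may well occur here, since this dose can damage a squirrel's opposite eye by an unknown mechanism.

However, thinning of the vehicle eye narrows the gap. It could spoil an estimate of size or a negative result, but it cannot make an inactive lot look active. You ask only whether thinning occurs, so the supposed result would answer yes, with no additional animals.

1. Inject as drafted, keeping the random choice of side.
2. Measure several matched locations per eye, masked to treatment.
3. Test the paired differences, one per animal.
4. If drug-injected eyes are reliably thinner than their fellows, record the lot as active.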